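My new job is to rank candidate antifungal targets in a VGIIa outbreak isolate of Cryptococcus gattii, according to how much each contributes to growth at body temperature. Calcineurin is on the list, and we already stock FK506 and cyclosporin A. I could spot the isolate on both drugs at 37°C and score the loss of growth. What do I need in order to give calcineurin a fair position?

The usual shortcut is to demote a target when two different inhibitors barely work, but that confuses tolerating a drug with not needing its target. VGIIa isolates typically tolerate both drugs on agar at 37°C. In one such strain, deleting calcineurin nevertheless clearly impairs growth, more than FK506 does and, less convincingly, more than cyclosporin A. That strain also needs calcineurin for virulence in mice.

I cannot assume that my isolate matches it, so I need two independent catalytic-subunit deletions here and two in a sensitive control. I will spot fivefold dilutions of mutants and parents on YPD, plain or with 1 µg/mL FK506 or 100 µg/mL cyclosporin A, for 48 hours at 24°C and 37°C.

I also need liquid cultures, because the known tolerant strain's mutants beat sensitive strains' mutants on agar but lose that lead in broth. Triplicate shaken YPD cultures, started at 0.2 OD600/mL, will run for 96 hours at both temperatures.

Calcineurin stays on the shortlist, and I will rank it from both comparisons of mutant with parent.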